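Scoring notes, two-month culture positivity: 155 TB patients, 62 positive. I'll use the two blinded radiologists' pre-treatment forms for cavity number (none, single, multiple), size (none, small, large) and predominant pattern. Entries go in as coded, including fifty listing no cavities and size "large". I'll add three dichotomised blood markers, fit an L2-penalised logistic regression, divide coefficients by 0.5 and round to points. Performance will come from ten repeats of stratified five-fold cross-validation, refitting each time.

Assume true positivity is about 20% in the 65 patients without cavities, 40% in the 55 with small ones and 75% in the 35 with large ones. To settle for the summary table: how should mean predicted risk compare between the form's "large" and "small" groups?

The comparison depends on who ends up in the form's "large" group. A couple of contradictory records would barely matter, but fifty is nearly a third of the cohort and exceeds the 35 patients who truly have large cavities. Given the stated totals, these are most plausibly fifty of the 65 patients without cavities, perhaps labelled through a default or coding error.

The recorded "large" group therefore contains 85 patients. About 26 positives come from the 35 with large cavities and 10 from the fifty without, giving roughly 36 of 85, or 43%. The "small" group remains at 40%.

The regression can partly repair individual predictions, because cavity number separates the fifty from those with real large cavities. It may assign low risks to the former and high risks to the latter, so cross-validated performance could look respectable. However, averaging over the recorded category mixes them again, and a logistic model containing that category approximately reproduces its observed rate. Penalisation and rounding may shift the means by a few points, but cannot restore a 35-point gap.

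Mean predicted risk should therefore be nearly equal, about 43% for "large" and 40% for "small", instead of 75% and 40%. That row would wrongly suggest that cavity size hardly matters. The fifty entries should be checked against the films, size set to "none" wherever cavities are absent, and the model, points and cross-validation rerun. The corrected means should approach 20%, 40% and 75%, somewhat compressed by the penalty.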